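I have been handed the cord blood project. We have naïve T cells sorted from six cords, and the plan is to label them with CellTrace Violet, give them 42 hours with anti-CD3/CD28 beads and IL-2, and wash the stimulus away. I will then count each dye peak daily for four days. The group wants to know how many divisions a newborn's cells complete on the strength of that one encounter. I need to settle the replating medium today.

Secreted IL-2 will vary between cords, but with blockers alone, too few cells will survive to show where division levels off. I'll therefore combine 31.6 U/mL IL-2 with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. Although that exceeds what the antibodies neutralize, it keeps human naïve cells alive without prolonging division. Cord cells may respond differently, so I'll pilot it beside antibodies-only wells. I want better late survival and matching mean division numbers wherever both are countable. If division rises, I'll reduce the IL-2.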